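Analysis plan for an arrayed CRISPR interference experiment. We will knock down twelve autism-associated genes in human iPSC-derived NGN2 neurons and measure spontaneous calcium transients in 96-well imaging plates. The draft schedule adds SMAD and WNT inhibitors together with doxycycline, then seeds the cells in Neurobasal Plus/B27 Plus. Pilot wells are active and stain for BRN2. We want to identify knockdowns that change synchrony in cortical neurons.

The draft puts neurons into Plus medium on the day of seeding, while they still respond to regional signals. That exposure raises posterior genes and suppresses TBR1, even in well-patterned cells, so we could measure knockdowns in the wrong cell type. Calcium transients would not warn us, and unpatterned NGN2 neurons also express BRN2. We will withhold Plus for a week. We will also move patterning ahead of induction, since concurrent SMAD and WNT inhibition adds little forebrain character.

1. We will apply 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2 for six days, using E6 on the first day and N2B27 afterward. Batches must show PAX6 and FOXG1 with little SOX10.
2. After washing, cells will receive 2 µg/mL doxycycline for two days.
3. On day 0, we will seed in **standard Neurobasal with vitamin A-free B27**, maturation additives, doxycycline, 10 µM Y-27632 and 500 nM RO4929097.
4. On day 2, we will renew 70% of that medium.
5. On day 5, one hour of 1 µg/mL mitomycin C will precede a complete change to retinoid-free medium with 100 nM RO4929097.
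6. On day 7, Neurobasal Plus/B27 Plus will begin, with half changes every four to five days.

A batch will enter the analysis if its non-targeting controls show roughly 80% staining for FOXG1 and for TBR1 on day 14, with low HOXA1 and PRPH. We will image through at least week seven and compare each knockdown's synchrony with controls from the same batch, treating independent differentiations as replicates.

Support for this schedule is narrow, and other switching days are untested. We will therefore check these markers in sister wells receiving Plus from day 0, from day 7 or never. We will report the cells as telencephalic, because specifically cortical identity is less certain.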